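Dear colleague,

A microbiologist who sees one plasmid band naturally assumes one plasmid. Yet a large DNA circle, opened with a nuclease so that it can enter the gel, may land on a linear plasmid of similar length. Two are counted as one until each is sought with its own probe. Position tells you how far something travelled, and unrelated things can travel equally far. Now to your plan.

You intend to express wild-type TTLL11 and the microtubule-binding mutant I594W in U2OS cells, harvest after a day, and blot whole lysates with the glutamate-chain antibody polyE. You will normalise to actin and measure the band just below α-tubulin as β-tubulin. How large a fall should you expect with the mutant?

You too are naming a band by where it sits. When a detector responds to many molecules, any close neighbour gets credited to the one you expected. Your linear plasmid is β-tubulin, and your hidden circle would be another protein carrying glutamate chains.

In HEK293T cells there is one. TTLL11 modifies an unidentified substrate that runs between α- and β-tubulin, and keeps doing so when its microtubule binding is impaired. I can only suspect this in U2OS, but if it holds, you will see too small a fall and may decide that binding hardly matters.

So establish the pattern before predicting a number. Use a 10% gel with 74:1 acrylamide:bis, Tris at pH 9 and a tubulin-separating SDS such as Sigma L5750. Locate α and β with their own antibodies on the polyE membrane. If the extra substrate is present, I594W should retain a band between them while its β signal fades. Leave that band out, and measure only what aligns with the β antibody.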